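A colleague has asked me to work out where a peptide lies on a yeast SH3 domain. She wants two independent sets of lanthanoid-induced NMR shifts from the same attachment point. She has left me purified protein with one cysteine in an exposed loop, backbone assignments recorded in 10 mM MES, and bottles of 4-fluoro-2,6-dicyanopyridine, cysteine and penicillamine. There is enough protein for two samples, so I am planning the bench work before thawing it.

What matters most is giving the pyridine-bearing protein **0.5 M aminothiol together with 300 mM NaCl**. Each of the two nitriles has to take up an aminothiol to complete the site. The millimolar doses familiar from other cyanopyridines could achieve nothing overnight in salt-free buffer, and even with salt, anything under 100 mM tends to stall after one addition. Aminothiols without a charged carboxylate react more easily, so their rates are no guide. Salt might screen charge repulsion, though that idea is untested.

On day one, I reduce the domain, strip out the reductant, and leave 50 µM protein with 250 µM of the fluoro reagent overnight at 25 °C and pH 7.5.

On day two, I wash away leftover reagent with 50 mM Tris-HCl, pH 7.5, containing 300 mM NaCl, and split the batch. One half gets cysteine and the other penicillamine, which should give her different tensors. Each mixture must end up at 50 µM protein, 0.5 M aminothiol, 300 mM NaCl, 50 mM Tris-HCl and 10 mM TCEP, with the pH brought to 7.5. The TCEP keeps cystine from precipitating. Both sit for 30 minutes at 25 °C.

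Then I measure intact masses. Beyond the initial 127 Da, I want two increments of 104 Da for cysteine or two of 132 Da for penicillamine. If one is missing, my first suspects are the salt and aminothiol levels, ahead of oxidation or timing. How much salt helps across proteins is poorly known, so any softening of the recipe needs time courses varying both ingredients.

Once the masses are right, I can return to her MES buffer. The tags absorb at 280 nm, so I raise the extinction coefficient by 6850 M⁻¹ cm⁻¹ for cysteine or 5400 for penicillamine. Using those corrected concentrations, I stop near 0.6 metal ions per tag to avoid broadening and precipitation.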